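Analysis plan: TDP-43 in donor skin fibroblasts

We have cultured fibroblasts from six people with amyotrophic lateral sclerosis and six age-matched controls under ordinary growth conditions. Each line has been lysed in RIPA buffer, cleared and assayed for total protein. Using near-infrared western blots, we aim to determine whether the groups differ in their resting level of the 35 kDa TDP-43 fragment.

A quick blot with Proteintech 10782-2-AP could make the groups look alike simply by missing the fragment in both. Neither its overlapping immunogen nor a strong full-length band guarantees sensitivity to basal fragment.

We will therefore begin with Abcam ab57105. Its advantage is thinly documented, inconsistent between laboratories and uncertain in fibroblasts, so both antibodies will first be tried on pooled control lysate. We will proceed only with a fragment signal that could lose over half its intensity and still be measured. Where cells permit, TDP-43 knockdown will verify the band.

Samples will be resolved on 4–12% gels and wet-transferred to PVDF. Membranes will receive ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse secondary. An overexposed view will locate the fragment, while measurements will use unsaturated raw signals, corrected for local background and checked for spill from 43 kDa.

We will express fragment/loading control, fragment/full-length and full-length/loading control relative to the control donors' mean. Any difference will be reported as a difference in soluble abundance, with no mechanism assigned.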